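An ion-conductance microscopist would naturally assume that averaging scans at opposite voltages removes charge effects from a height map. I read that it doesn't. The probe hovers closer over strong charge of either sign, so weakly charged layers on highly charged supports look too thick. What I take from this is that a side property can survive the standard correction and pass for the measured one.

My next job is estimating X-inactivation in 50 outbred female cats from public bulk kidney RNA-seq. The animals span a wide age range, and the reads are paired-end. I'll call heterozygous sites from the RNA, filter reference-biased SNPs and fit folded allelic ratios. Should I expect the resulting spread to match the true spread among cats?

I too have a standard correction that leaves a second influence untouched. My reference filter corresponds to voltage averaging, and whole-library allelic imbalance to charge. That imbalance, of uncertain origin, appears in some public samples from other mammals. If cats share it, my spread will probably be too wide.

The microscopist can model the gap. I have no such model, so I must exclude samples, and a tight X fit won't tell me which are really skewed. I'll run the identical pipeline on each cat's two autosomes nearest the X in size, confirm a baseline of 0.50–0.60, and drop any cat reaching 0.60 on either before quoting cell fractions.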